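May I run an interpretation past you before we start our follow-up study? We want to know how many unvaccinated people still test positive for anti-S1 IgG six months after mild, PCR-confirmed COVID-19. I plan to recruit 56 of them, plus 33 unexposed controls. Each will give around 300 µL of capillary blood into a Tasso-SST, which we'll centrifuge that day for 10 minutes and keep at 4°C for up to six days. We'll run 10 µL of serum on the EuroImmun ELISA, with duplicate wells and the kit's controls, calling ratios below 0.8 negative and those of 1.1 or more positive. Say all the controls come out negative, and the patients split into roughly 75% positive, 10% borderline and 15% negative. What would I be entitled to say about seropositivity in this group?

The antibody first passes from skin capillaries into the collection tube, where tissue fluid could dilute it. IgG concentrations in freely flowing capillary blood are very close to venous ones, however, and any dilution is likely to be a few percent. Even a 10% loss would only move a ratio of 1.1 to roughly 1.0, reclassifying the occasional sample at the cutoff. Turning a clear positive into a negative would require a much larger loss than this collection should cause.

During clotting and centrifugation, cells and fibrin are removed while IgG stays in the serum. Separator gel can absorb some small hydrophobic drugs, but it does not appreciably take up antibodies, and adsorption to the tube is negligible in such a protein-rich fluid. Same-day spinning limits haemolysis, and IgG is stable for six days at 4°C in a capped tube. The collection should yield roughly 100 to 150 µL of serum, ample for the assay.

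At the plate, only IgG that binds S1 strongly enough to exceed the cutoff counts as positive. Antibodies commonly wane after mild infection, so some people will retain low levels that read as borderline or negative. This would matter for a claim about immunity or previous infection, but the stated question is who still tests positive. The 33 negative controls argue against a substantial false-positive contribution.

The straightforward interpretation therefore holds. About 75% of these unvaccinated participants, or 42 of 56, were anti-S1 IgG positive on the EuroImmun assay six months after mild COVID-19, with a 95% confidence interval of roughly 62 to 85%. The borderline 10% should be reported separately, and including them would give about 85%. The remaining 15% were below the assay threshold, although without earlier samples it cannot be said whether they lost antibody or never became positive.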